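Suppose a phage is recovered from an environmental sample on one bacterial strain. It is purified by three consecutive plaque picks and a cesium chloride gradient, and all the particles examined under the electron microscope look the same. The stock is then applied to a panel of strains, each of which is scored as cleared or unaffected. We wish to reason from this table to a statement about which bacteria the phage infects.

Let the stock contain n kinds of phage, and let H(i) be the set of strains that kind i lyses. Ignoring interference and clearing without infection, the observed set is H(stock) = H(1) ∪ ... ∪ H(n). The table alone can thus be assigned to one phage only when n = 1.

Does purification establish that? One band implies similar density, and one morphotype implies similar shape. Repeated picking implies purity only if phages separate independently. Yet two distinct phages of identical appearance can persist through all of this and recur together in single plaques. The evidence is limited and gives neither a rate nor a cause, so n must be measured. Meanwhile, the table describes a stock that may hold several phages.

1. Since the members differ in their genomes, sequence the assayed stock, first treating particles with nuclease to remove free DNA. Assemble all clean reads de novo and inspect every viral contig. Selecting only the best contig would assume the answer.
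2. Estimate n by counting separate circular assemblies, each with terminase, portal and capsid genes. A scarce member may assemble poorly, so compare coverage and examine unmapped reads. If deep sequencing leaves one genome explaining essentially all viral reads, take n = 1 within the detection limit and omit the mixture tests.
3. If n exceeds one, test separability. Apply genome-specific primers, perhaps targeting the large terminase genes, to several fresh single-plaque lysates. Propagate and resequence those with one marker. Markers that always coincide are reported as co-occurring phages.
4. Because the host could contribute a genome, test it uninfected with those primers, and look for integrases, repressors and excisionases.
5. Because clearing need not mean replication, confirm each positive by dilution plating or increased titer. For mixtures, assign strains to each H(i) by genome-specific quantitative PCR against the inoculum.

The inflation of host range is a deduction, and the coverage, prophage and quantitative PCR checks are reasoned safeguards.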